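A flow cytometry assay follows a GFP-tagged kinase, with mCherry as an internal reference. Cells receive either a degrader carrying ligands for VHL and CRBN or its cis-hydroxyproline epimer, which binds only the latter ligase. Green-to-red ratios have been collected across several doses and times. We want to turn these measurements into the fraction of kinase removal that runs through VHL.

Subtracting the epimer's rate from the parent's could assign zero, or even a negative share, to a busy ligase. To see why, assume additive routes at low occupancy, with free intracellular concentration C and route efficiencies v and c:

Parent rate = (v + c) × C(parent).

Epimer rate = c × C(epimer).

The apparent VHL share is therefore 1 − [c/(v + c)] × C(epimer)/C(parent). This equals the true share only at equal exposure, which inverting a stereocenter can upset. If v equals c, doubling the epimer's exposure erases the entire difference.

To make C cancel, keep the molecule constant. Run the parent in matched wild-type and VHL-knockout reporter cells. Under this model, the share is 1 − rate(knockout)/rate(wild type). Check additivity by asking whether the plateau rates in VHL and CRBN knockouts sum to the wild-type plateau.

To probe C itself, use the ligase both compounds bind. Measure CRBN engagement and calculate IC50(live)/IC50(lysed). With matching lysed values, a smaller epimer ratio suggests greater availability. Experimental precedent is sparse, so establish the direction yourself.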